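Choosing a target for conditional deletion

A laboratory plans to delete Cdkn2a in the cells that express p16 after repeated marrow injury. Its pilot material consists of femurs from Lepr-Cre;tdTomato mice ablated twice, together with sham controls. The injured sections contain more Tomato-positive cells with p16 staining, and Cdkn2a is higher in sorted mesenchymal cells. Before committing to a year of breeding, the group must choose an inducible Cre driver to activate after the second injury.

Identify the positive cells before choosing the driver. Repeated injury turns stroma into adipocytes that keep Tomato and probably carry most of the p16. Sorting loses most mature adipocytes, so qPCR cannot identify the stained cells. Co-stain p16 with perilipin and LepR, assigning nuclei in z-stacks. For adipocytes and perilipin-negative, LepR-positive stroma separately, compare cells per area and the fraction positive with shams. If adipocytes dominate the signal, a stroma-restricted driver induced afterward would miss most intended targets. This pattern rests on one injury model, so let your own counts decide.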